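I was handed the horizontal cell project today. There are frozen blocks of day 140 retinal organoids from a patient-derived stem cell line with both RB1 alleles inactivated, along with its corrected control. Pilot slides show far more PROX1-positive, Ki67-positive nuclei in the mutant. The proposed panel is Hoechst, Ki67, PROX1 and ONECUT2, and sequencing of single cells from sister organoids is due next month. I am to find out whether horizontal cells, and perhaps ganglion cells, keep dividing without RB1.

Dividing cone precursors in RB1-null human organoids can express horizontal and ganglion markers. My pilot slides could therefore look like this even if real horizontal cells were dwindling. ONECUT2 will not settle it, since those precursors can transcribe that as well. Outlining tumor on the next section would tell me nothing certain about a particular nucleus. Above all, I need a cone marker in the very cell I score.

I will therefore use Hoechst, Ki67, PROX1 and a cone marker, with SNCG replacing PROX1 on the ganglion slides. I will also try LHX1 and RBPMS in case they prove more specific.

Which cone marker should I trust? RXRγ reveals the misleading cells but also stains some normal ganglion cells. If it removes neurons from my corrected line, I will move to CRX or OTX2, after checking that it labels the mutant growths.

At the microscope, I will follow each cell through a z-stack so that I never assign a neighbor's SNCG to a cycling nucleus. Cells with the lineage marker and no cone marker become candidate neurons, and those with both go in a cone-like column. Each column gets its own Ki67 score. I will note position too, since an apical ganglion candidate deserves suspicion.

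For every antibody and genotype, double-positives over all lineage-positives gives me contamination, and I will keep the antibodies that score low. Ki67-positive candidates over all candidates gives the cycling fraction. I also want numbers per organoid, because a growing tumor shrinks every other percentage.

Any candidates still cycling need a VSX2 panel, as progenitors accumulate and can carry PROX1.

The scheme has no benchmark, so next month's data matter. I will discard doublets, name clusters from many genes and, if the results conflict, search the proliferating cone cluster for my staining markers. Should neurons prove scarcer, I still cannot say whether they failed to differentiate or died earlier.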